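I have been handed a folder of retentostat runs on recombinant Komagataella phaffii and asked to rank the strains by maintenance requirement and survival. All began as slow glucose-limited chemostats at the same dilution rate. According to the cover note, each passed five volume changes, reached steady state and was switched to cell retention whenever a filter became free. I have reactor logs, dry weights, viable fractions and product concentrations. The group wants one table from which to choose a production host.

The words "whenever a filter became free" tell me that chemostat duration probably varied. Five volume changes only assures me that the old medium washed out. Even with too few extra generations for mutants to take over, another week at around 0.025 h⁻¹ can nearly double this yeast's later maintenance and reduce viability and yield. I could end up ranking waiting times.

So I will first multiply dilution rate by chemostat hours for every run, group the runs by duration and compare strains only within groups. For each run I will fit maintenance, mS, from qS = μ/YXS + mS + qP/YPS, which divides glucose uptake among growth, maintenance and product. Rates must be per viable biomass, with death included, since the filter keeps dead cells.

If one strain always waited longer, I cannot separate strain from history. I will request repeats, inoculated so that all switch at steady state near seven volume changes.

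The evidence is too thin to supply a correction factor. Replicating one strain at two durations would show how much delay we can tolerate.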